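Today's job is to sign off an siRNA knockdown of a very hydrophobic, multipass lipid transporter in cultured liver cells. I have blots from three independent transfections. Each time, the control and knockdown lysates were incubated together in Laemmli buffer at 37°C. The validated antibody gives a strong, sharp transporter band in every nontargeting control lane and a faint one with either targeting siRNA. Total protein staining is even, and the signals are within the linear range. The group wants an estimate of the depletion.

I should quantify these blots as they stand, dividing each band by its lane's total protein and then by the matching normalized control. Treatment at 37°C can hide a very hydrophobic protein even when other transporters blot normally, so if this one were missing from the controls too, I would first repeat with fresh cells at room temperature. Here the very same protein gives a strong band after identical handling. The preparation works for it, and I can report the decrease as knockdown.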